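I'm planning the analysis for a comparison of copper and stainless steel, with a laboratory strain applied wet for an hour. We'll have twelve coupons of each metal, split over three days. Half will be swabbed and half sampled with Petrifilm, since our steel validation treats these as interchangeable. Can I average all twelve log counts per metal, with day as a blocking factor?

Best answer: Your averaging relies on an equivalence established for only one of the two groups. Whenever a calibration depends on a property that differs between groups, it makes the untested group seem more like the tested one than it is. People who warm mice meet this when a chamber setting suitable for one strain overheats another, possibly through its greater activity.

Here the property is how well cells survive collection. Your validation would make the copper counts look like one population when they form two. The average would depend on your mix of methods, and much of the apparent noise would be systematic.

Don't pool them. Although the methods nearly agree on steel, contact films generally give 100–1,000 times more colonies on copper. Damaged cells probably revive when laid on gel, but are lost to rubbing and vortexing. Balance methods across days, and calculate mean log10 steel count minus mean log10 copper count within each method. That gives six replicates per combination, and two labelled efficacy estimates, with swabs likely showing two or three logs more killing. Plate all the swab liquid, and treat zeros as below detection.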